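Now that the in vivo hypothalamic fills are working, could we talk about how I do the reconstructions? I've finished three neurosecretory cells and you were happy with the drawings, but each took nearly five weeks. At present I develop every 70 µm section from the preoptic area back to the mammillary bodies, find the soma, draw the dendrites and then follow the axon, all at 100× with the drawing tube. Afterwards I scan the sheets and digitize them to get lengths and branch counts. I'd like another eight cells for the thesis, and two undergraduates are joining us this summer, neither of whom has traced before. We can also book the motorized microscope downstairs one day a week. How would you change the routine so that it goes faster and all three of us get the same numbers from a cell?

I'd trace directly into a 3D digital file and reserve 100× for process origins and ambiguous spots. Drawing, scanning and digitizing means tracing each cell twice, and paper loses depth. Use your day downstairs to collect images that all three of you can trace during the week.

1. Keep cutting and developing the full series, since axonal routes are unpredictable, but stain in batches. Screen at 10× or 20×, working outward from the soma, and mark the regions containing the cell. If a fiber vanishes at a myelinated tract, look farther along, since label can reappear.
2. Collect tiled brightfield stacks of only the marked regions, using 40× or 60× oil and 0.5 to 1 µm steps. Time one section first and check that the finest axons are visible.
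3. Trace in Fiji's free SNT plugin, or Neurolucida if available, which handles serial sections more easily. Join sections using cut ends and vessels, mark joins across gaps as inferred, and flag doubtful junctions for one session at 100×.
4. Write a page of rules covering where dendrites start, how to identify axons, minimum branch length (say 5 µm), point spacing and how to label uncertain endings. Measure mounted thickness to correct for depth shrinkage, and extract all numbers with one script.
5. Follow every process to its end before naming it. If yours are vasopressin magnocellular cells, several axon-like processes may leave the soma or proximal dendrites and get counted as dendrites. How often is uncertain, so check each cell, including your first three, for long untapering fibers or extensive thin, beaded arbors. Count independent origins, collaterals and ambiguous short beaded processes separately.
6. Train the students on a finished cell, then independently trace the same unfamiliar sections. Aim for lengths within about 5% and matching branch points, using overlays to settle disagreements.
7. Start them on screening and dendrites while you classify processes, handle axons and check joins. Have a second person blindly retrace about 10% of each cell to catch drift.

Try this on one finished cell before summer. If your existing lengths are flat projections, they'll be shorter than the 3D ones, so retrace those three cells or compare all eleven in projection.

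If imaging becomes the bottleneck, trace long axons live downstairs if it has tracing software. Otherwise, draw them at 40× with the tube, recording focus depths, and save the stacks for dendrites and dense branching.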